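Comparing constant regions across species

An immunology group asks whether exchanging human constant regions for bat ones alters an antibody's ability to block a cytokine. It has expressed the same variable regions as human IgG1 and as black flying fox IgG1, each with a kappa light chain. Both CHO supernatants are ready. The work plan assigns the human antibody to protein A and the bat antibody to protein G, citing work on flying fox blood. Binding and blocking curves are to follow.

This plan changes the purification along with the constant regions, so any difference in activity would have two possible sources. Protein G typically needs elution near pH 2.7 rather than 3.0 and is not automatically the safer resin. The split is also unnecessary. The preference for protein G belongs to polyclonal serum, whereas recombinant black flying fox IgG1 purifies on both resins.

1. Establish each construct's subclass, and ask whether any cited binding claim concerns that subclass or whole serum. Here both antibodies can start on protein A.
2. If another Fc joins the comparison, align it with human IgG1 and inspect the protein A and G contacts at the CH2–CH3 junction. A mostly conserved set warrants trying that resin.
3. Load the clarified supernatants onto separate protein A columns. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise both equally promptly and exchange into PBS.
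4. Compare heavy chain in each load, flow-through and eluate, disregarding surplus free light chain. If substantial intact antibody remains unbound below column capacity, move both antibodies to protein G to keep their handling matched.
5. Look for reduced bands near 50 and 25 kDa. The bat heavy chain may run slightly larger and its light chain slightly smaller. The size-exclusion peaks should match, as expected for antibodies of about 145 kDa.
6. Confirm antigen binding with a secondary antibody tested against each construct. A bat ELISA plateau about a third lower, or apparent affinity about twofold weaker, may reflect the different secondaries and does not alone show damage.
7. Compare blocking at equal molar concentrations in an assay that does not depend on detecting the Fc.

The supporting evidence is thin and covers one bat subclass. It does not establish equal yield or capacity, so measure recovery and repeat the comparison with independent preparations.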